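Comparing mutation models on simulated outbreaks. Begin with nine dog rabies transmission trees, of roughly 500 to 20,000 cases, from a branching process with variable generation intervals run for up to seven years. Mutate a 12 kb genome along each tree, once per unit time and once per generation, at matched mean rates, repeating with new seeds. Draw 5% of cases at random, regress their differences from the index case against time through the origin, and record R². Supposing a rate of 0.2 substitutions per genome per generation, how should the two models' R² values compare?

Under the time model, substitutions accumulate with Poisson scatter around a straight line. The generation model adds scatter because lineages of equal age have passed through different numbers of transmissions. Relative to the Poisson variance, that addition is roughly the per-generation rate multiplied by the squared coefficient of variation of the generation interval. At 0.2 substitutions, with intervals whose standard deviation is near their mean, residual variance rises by only about 20%.

Could sampling just 5% distort the comparison? It leaves about 25 to 1,000 cases, drawn at random, and each retains its full divergence from the index case whether or not its ancestors were sampled. The smallest trees will give noisier R² values, but both models share the same trees and sampling fraction, and repeated seeds average out that noise.

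The two models should therefore give similar R² values, with broadly overlapping distributions and a slightly lower average for the generation model. At this rate, both will look about equally clock-like.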